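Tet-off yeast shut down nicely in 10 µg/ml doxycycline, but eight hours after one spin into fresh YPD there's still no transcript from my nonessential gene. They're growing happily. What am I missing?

You're probably still repressing them with leftover doxycycline. Tet-off promoters can be substantially repressed by tens of ng/ml, so the liquid around one pellet, plus drug retained in the cells, can be plenty. Normal growth tells you little when the gene is nonessential.

For the next attempt:

1. Titrate from 0.01 to 1 µg/ml and use the lowest dose that shuts the gene down, since this leaves much less to remove.
2. Wash three times in a full culture volume of warm YPD, draining well and changing tubes, or collect and rinse on a filter.
3. Resuspend at an OD600 of about 0.05 in a new flask, then spin into fresh medium again after an hour to remove drug that has leached out.
4. Keep them in log phase and sample at 0, 2, 4, 8 and 24 hours, because recovery can take several generations.

To confirm carryover, grow untreated cells for a few hours in filtered medium from your recovery culture, topped up with glucose. If their transcript falls relative to a mock-treated medium control, drug remains. Include RNA from untreated cells and a reference such as ACT1 to exclude a failed assay.

If you need the gene back within an hour, an estradiol-inducible or GAL1 promoter will suit you better, as neither depends on clearing doxycycline.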